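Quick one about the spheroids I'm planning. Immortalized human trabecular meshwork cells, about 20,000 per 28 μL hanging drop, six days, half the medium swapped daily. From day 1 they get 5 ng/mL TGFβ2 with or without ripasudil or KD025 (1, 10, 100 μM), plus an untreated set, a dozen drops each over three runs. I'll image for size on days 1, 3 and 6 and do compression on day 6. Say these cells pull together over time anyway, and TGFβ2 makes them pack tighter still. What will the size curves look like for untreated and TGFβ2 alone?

Spheroid size reflects the number of cells, the matrix they deposit and how tightly everything is packed. With 20,000 cells gathered at the bottom of a drop, the day 1 aggregate should be relatively loose. Adhesion and actomyosin tension then squeeze out the spaces between cells, quickly at first and more slowly as packing approaches its limit.

One possible complication is that immortalized cells could keep dividing, while TGFβ2 stimulates matrix production, and both add volume. To cancel even a 20% fall in diameter, however, they would have to roughly double the volume of the compacted spheroid. That is unlikely in a crowded aggregate several hundred micrometres across, where contact and limited nutrient supply restrain division. TGFβ2 also tends to restrain proliferation, and the extra matrix made over five days is more likely to stiffen the spheroid than to enlarge it appreciably.

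Delivery is another consideration. If the first half-change uses medium at 5 ng/mL, the drop initially receives only 2.5 ng/mL and approaches the target over subsequent changes. That is still ordinarily an active concentration, so it could slightly delay separation of the curves without changing their order. Using double strength for the first exchange avoids the lag.

Both curves should therefore slope downward. They should start at essentially the same size on day 1, since TGFβ2 has had no time to act. Untreated spheroids should shrink most steeply between days 1 and 3, then more gently towards day 6. The TGFβ2 curve should fall further, probably lying below the untreated curve by day 3 and remaining clearly below it on day 6 as both begin to level off. The size of the gap cannot be predicted from these details, but the TGFβ2 effect will be the additional shrinkage relative to untreated spheroids on the same day.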